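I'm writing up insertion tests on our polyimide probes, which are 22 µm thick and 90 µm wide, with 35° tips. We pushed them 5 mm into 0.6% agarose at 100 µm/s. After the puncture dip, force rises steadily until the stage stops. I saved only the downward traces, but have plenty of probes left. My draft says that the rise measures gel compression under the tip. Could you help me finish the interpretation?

Your traces cannot yet support that sentence. Compression accompanies the conical cracks typical of blunt or thick tips, whose slopes can be dozens of times those of straight cracks. Tips like yours usually slice straight, with force almost flat over the first 1.5 mm. By 5 mm, however, rubbing along the shank may contribute heavily. Sharp probes behave differently in different labs, so test yours directly.

First, repeat the full descent on video, adding DiI at 2 mg/mL in ethanol to reveal the fracture a few seconds behind the tip. A narrow track with penetration matching travel indicates straight cutting. Branching cones with a lagging tip support compression.

Second, keep recording during retraction. Considerable resistance implies friction or adhesion.

Third, repeat with lubricated probes, again on video in case the fracture changes. Where friction dominates, lubricant can remove most of the peak force.

Sort the runs by what you see before averaging. If tracks stay straight and lubrication flattens the rise, report friction. If you find both cones and drag, report both.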